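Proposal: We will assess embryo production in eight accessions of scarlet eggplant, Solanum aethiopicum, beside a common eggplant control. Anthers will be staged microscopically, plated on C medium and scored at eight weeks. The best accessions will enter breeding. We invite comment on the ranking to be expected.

Review: All entrants face a procedure tailored to one of them. Such contests partly measure how well the procedure fits. Light trimming of sequencing reads, for example, suits some assembly programs but handicaps another, probably through leftover errors.

I would therefore expect the control to be flattered and useful accessions possibly discarded. Within common eggplant, genotypes giving only callus on C can give direct embryos on a different medium. Why is unknown, and extension to this species is only my suspicion.

To settle it, compare C with half-strength MS containing 1.5% sucrose and 2 mg/L zeatin riboside, without auxin. Use three replicates of 15 anthers per accession on each, and score embryos and callus separately from the first week. If C is hiding responders, embryos should appear on the alternative, perhaps within a month. Drop no accession before that test.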